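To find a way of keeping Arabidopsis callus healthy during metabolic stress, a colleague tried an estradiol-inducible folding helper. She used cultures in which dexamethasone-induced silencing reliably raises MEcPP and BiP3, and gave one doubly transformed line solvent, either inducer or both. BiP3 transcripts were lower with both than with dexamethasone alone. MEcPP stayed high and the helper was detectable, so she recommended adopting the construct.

Testing one line is customary, but it makes helper production inseparable from estradiol exposure. In Arabidopsis plants, estradiol alone can blunt MEcPP-driven BiP3 induction while silencing and MEcPP hold steady. Whether callus behaves likewise needs checking.

She should trade the unstressed cultures for parental callus, then treat both lines concurrently with dexamethasone plus either estradiol or solvent. Using Ct(reference) − Ct(BiP3), she should subtract the parent's estradiol response from the transformant's and test that interaction. Only a convincingly larger fall in the transformant supports her recommendation.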